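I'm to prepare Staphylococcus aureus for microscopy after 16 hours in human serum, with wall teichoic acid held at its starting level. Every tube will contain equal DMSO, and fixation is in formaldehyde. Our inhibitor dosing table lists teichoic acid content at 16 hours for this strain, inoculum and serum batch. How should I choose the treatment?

Solvent effects are the obvious worry, but DMSO is matched throughout.

I would be borrowing a dose, though, and organisms often look more vulnerable in artificial conditions than in realistic ones. Wheat that resists bunt fungus outdoors can fail after artificial chilling and greenhouse growth. Likewise, targocil is potent in broth, yet leaves D-alanylated teichoic acid elevated in serum even at 128 µg/ml, while tarocin A1 and tunicamycin prevent the rise.

That mistake requires a change of setting between calibration and use, and I have none. The table describes my cells in my serum, and reports the very polymer I care about. I'll pick a treatment that it shows holding the starting level, keep it present for all 16 hours, and fix the cells as usual.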